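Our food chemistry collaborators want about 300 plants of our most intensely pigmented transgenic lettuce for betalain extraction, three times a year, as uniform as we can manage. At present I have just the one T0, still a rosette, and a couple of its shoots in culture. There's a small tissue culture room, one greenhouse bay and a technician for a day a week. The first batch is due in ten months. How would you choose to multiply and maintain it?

Multiply the shoots now for batch one, checking that they survive transplanting. Even vigorous deep red lettuce may set only 0 to 50 selfed seeds, probably through male sterility. Cloning 900 plants annually needs extra hands, so test seed too.

1. Sow staggered wild types now and encourage bolting with long, warm days. From first flowering, wipe their pollen onto tagged T0 heads, expecting only tens of seeds. Let others self.
2. Around month four, count seed, check segregation (3:1 selfed, 1:1 crossed) and self up to twenty red T1s, favouring any homozygotes by qPCR if available.
3. Around month eight, if seed is plentiful, sow thirty per parent and seek a uniformly red family with good pigment yield. Otherwise, keep cloning or make a paler line with Arabidopsis ubiquitin 10.
4. Raise 400 plantlets or red seedlings at 20°C for harvest about six weeks later, oversowing segregating families to cull greens. Refrigerate the remaining seed dry, and standardize lighting and harvest age.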